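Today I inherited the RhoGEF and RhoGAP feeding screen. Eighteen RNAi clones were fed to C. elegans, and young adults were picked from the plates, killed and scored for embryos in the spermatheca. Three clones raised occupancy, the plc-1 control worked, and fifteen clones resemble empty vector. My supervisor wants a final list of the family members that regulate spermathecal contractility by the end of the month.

The three hits go forward, but I cannot yet call the fifteen negative. Those worms crawled until they died, and crawling may squeeze embryos out of a spermatheca that cannot do the job alone. A knockdown can therefore match empty vector in the count and fail most transits once immobilized. My month is better spent filming than recounting.

I will mount live young adults on 5% agarose with 0.05 µm polystyrene beads and record the first ovulation at one frame per second, until exit or for 30 minutes. Once empty vector animals almost always finish, I will film five worms per clone, or ten or more if anything looks odd. Trapping, return to the gonad arm and retention despite an open valve all count as failures. I will compare these with controls by Fisher's exact test and check the timings too.

Relatives of the hits go first, and clones I never reach are listed as unresolved. The movement explanation is unproven, so anything found only on film gets described as defective under immobilization.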